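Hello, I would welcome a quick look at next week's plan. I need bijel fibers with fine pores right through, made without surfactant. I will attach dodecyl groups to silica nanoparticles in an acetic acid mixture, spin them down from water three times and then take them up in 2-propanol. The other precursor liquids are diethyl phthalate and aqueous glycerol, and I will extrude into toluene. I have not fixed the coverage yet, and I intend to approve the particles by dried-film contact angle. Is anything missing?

You need a pH adjustment between the last wash and the alcohol. Your particles will come out of washing near pH 3. Used that way at 13% coverage, they give pores up to about 10 µm, against under 1 µm once raised to pH 8. Contact angles look much the same either way, so approve batches by confocal imaging from core to rim, expecting some aligned water cavities. Choose 13% coverage, titrate the aqueous dispersion to pH 8 with 0.1 M NaOH without overshooting, and then centrifuge and redisperse twice in 2-propanol.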